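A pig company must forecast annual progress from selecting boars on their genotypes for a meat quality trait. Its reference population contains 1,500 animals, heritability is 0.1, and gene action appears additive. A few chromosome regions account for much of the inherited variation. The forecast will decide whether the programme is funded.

A quick forecast using GBLUP's accuracy as the ceiling could understate the attainable progress. Annual gain is ΔG = irσ/L, where i is selection intensity, r is accuracy, σ is the genetic standard deviation and L is the generation interval. Changing the model changes r.

For independent loci, σ² = Σ2p(1−p)a², with allele frequencies p and effects a. GBLUP models this as evenly spread over markers, so its r scarcely depends on how many terms there are. A random forest selects markers, so its r rises when a few terms dominate. With roughly 50 QTL it can overtake GBLUP, and 1,500 records at this heritability favour that outcome. With many QTL it falls behind.

Therefore simulate 50, 100 and 5,000 QTL, tune separately, and obtain both models' correlations with true values in a later generation across 20 common replicates. The extra gain is iσ(r_forest − r_GBLUP)/L, with uncertainty taken from the paired differences. Budget on the scenario matching the observed regional variances. Expect a small increment, and treat the threshold as provisional because it depends on linkage disequilibrium and effect sizes.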